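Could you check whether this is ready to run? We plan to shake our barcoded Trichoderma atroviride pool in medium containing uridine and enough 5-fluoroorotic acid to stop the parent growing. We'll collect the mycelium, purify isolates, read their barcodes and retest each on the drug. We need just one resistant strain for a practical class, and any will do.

You have many genotypes growing together as hyphae, so their final proportions may owe a lot to accident. In fitness screens of this fungus, liquid replicates hardly agree, probably because germlings that happen to lead keep their advantage in a mass that never remixes. People who need to rank mutants should therefore grow them on agar and count barcodes in new conidia.

The same lottery may well run in your flask, but it misleads only when abundance is taken as a measure of fitness. You will accept any resistant strain. If luck lets one overgrow five others, the winner serves your class just as well, and your planned retest establishes its resistance.

Go ahead with the liquid selection as written, and keep the first purified isolate that passes.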